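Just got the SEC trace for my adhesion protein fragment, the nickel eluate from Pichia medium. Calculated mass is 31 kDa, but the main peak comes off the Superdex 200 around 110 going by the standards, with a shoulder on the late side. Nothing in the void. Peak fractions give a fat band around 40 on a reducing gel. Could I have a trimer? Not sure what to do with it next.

A trimer is possible, but my first bet is an elongated, glycosylated monomer, with a dimer next. SEC measures hydrodynamic size against globular standards, and adhesion fragments are often rods. Your fat 40 kDa band also suggests Pichia glycans, and together these effects could explain 110 kDa.

The best next experiment is SEC-MALS with UV and refractive index detection, using conjugate analysis to separate protein from glycan mass. Around 100 to 200 micrograms usually suffices, and a protein mass near 31, 62 or 93 kDa settles it. Sedimentation velocity is a good alternative.

Meanwhile, treat some with Endo H under native conditions and repeat the gel and column. A sharper band near 31 kDa confirms N-glycans, although O-mannose will remain and a rod will still elute early. Include a non-reducing lane to catch disulfide-linked oligomers. Also inject untreated protein at a tenfold lower concentration. Later elution suggests reversible association, whereas no shift fits either a monomer or a tight oligomer.

Keep the shoulder separate and run its fractions with and without Endo H. Bands converging with the main species suggest lighter N-glycosylation, while a persistently smaller band suggests clipping, less O-mannose or a contaminant. If your construct has a long disordered stretch rich in serine and threonine, check the main band's ends too, by Edman sequencing and an anti-His blot for a C-terminal tag. O-mannose can make even a clipped chain run high, and nickel binding alone does not prove that the tag remains.

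With nothing in the void, the prep looks usable, so pool the centre of the main peak and start your binding tests.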